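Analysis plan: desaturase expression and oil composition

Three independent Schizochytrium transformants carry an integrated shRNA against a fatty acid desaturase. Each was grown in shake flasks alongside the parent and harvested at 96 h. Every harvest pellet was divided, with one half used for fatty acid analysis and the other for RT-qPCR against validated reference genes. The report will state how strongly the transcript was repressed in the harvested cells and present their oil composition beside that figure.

We will calculate knockdown directly as K = 1 − R_shRNA/R_parent, where R is target abundance normalised to the reference genes. We will report each transformant's value, together with the mean and standard deviation, after averaging technical replicates.

We considered whether culture age calls for an adjustment. It does when a reading from about 24 h stands in for the end of a run, because shRNA silencing in Schizochytrium weakens over time even with an apparently constant promoter. The host's lack of RNA-dependent RNA polymerase is a possible explanation. Such forecasts are provisionally lowered by about 20 percentage points, reflecting roughly what supplying that enzyme restores at 96 h.

Here, the RNA and the oil come from the same pellet. Whatever silencing was lost before harvest is already reflected in the measurement, and subtracting more would count the loss twice. The values will therefore be used unadjusted, labelled as knockdown at 96 h, and tabulated against the fatty acid profile of the corresponding flask.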